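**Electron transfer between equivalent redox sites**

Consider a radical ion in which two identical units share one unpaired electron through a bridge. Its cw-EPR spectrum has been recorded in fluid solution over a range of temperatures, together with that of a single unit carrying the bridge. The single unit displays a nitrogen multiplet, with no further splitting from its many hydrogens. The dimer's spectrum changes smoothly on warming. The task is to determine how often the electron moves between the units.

An apparent line width contains both true residual broadening and unresolved hyperfine structure. These must be separated, because electron hopping averages the second component and can narrow it by a factor of √2. A nitrogen-only model holds both fixed and is therefore expected to fit poorly or overestimate the rate.

Such a model can nevertheless look convincing. Exchange at a finite rate k contributes 1/T₂ ≈ Δω²/(8k), with Δω the angular frequency difference between sites. If this offsets the narrowing, halved nitrogen couplings and unchanged widths will reproduce the dimer even though protons matter and the fast limit has not been reached.

Begin by fitting the resolved couplings of the bridge-bearing monomer. Next, obtain ¹H ENDOR spectra of both species in frozen solution. Their agreement justifies using monomer couplings for the dimer.

Test calculated couplings by simulating the ENDOR, since DFT may exaggerate spin on the bridge. Where they disagree, adjust the core's share of the spin while preserving the calculated distribution within each fragment. Recompute the tensors from distributed point dipoles, and supply contact terms separately, for instance by rescaling DFT values, because dipolar tensors have no isotropic part.

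Build the exchange model from nitrogen and the largest isotropic proton couplings, each active only when its own site holds the electron. With exchange made negligible, fit the monomer again at each temperature to obtain the residual width. This step is essential, as the original width already includes the protons. Finally, hold these widths constant and vary only k for the dimer. Rates giving a 5% rise in root-mean-square deviation indicate the uncertainty.

Omit from Eyring analysis any temperature at which a fully delocalized dimer of similar size shows tumbling broadening. Compare monomer and dimer near-infrared bands to check for coherent delocalization, which invalidates the model. Because experimental support is narrow and the predicted bias is theoretical, repeat the fit without protons to measure their effect.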